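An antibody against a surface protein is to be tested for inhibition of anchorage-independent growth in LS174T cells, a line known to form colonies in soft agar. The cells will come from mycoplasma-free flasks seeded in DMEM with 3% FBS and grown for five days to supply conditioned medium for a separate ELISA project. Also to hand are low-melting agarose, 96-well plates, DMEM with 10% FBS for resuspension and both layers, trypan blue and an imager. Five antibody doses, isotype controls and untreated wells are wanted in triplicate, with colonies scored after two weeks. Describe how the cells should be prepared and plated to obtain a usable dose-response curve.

These cells will have spent five days in 3% serum without fresh medium. That suits the ELISA project, but by harvest they are likely to be crowded, short of nutrients and dividing slowly. Contamination with mycoplasma is excluded, and the line can grow in agar, so the uncertainty is whether these particular cells will.

Once detached, each cell could form a colony, die, or sit alive without dividing. Trypan blue detects those already dead, but cannot separate the other outcomes. Resuspending in 10% FBS restores serum only as the cells lose attachment, so they would have to recover under the very stress being tested. Some may manage it, but sparse control colonies would leave little range for measuring inhibition, and you would find out two weeks later. A recovery passage costs only a few days.

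Cells can also reach the well in clumps, since LS174T is sticky and produces mucin, and the imager could score these as colonies regardless of dose. Sinking onto plastic is prevented by the base layer, while low-melting agarose allows mixing without heat damage. Trypsin may clip the target, but surface proteins are normally replaced early in a two-week exposure, and antibody diffuses readily through dilute agarose.

So collect the conditioned medium, reseed the cells in DMEM with 10% FBS, and give them one or two passages, harvesting in active growth at about 70% confluence. Dissociate until the counting chamber shows single cells, pipetting further if clumps remain, and count with trypan blue. Set 50 µL of 0.6% agarose in complete medium in each inner well, filling the outer wells with sterile liquid. Add about 1,000 viable cells in 50 µL of 0.35% agarose at 37°C. Once it sets, overlay with medium containing the five antibody doses, matched isotype or no antibody, in triplicate, calculating concentrations for the whole well volume. Refresh the overlays twice weekly, count colonies above a fixed size on day 14, and fit the counts, normalised to untreated wells, against log dose alongside the isotype results.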